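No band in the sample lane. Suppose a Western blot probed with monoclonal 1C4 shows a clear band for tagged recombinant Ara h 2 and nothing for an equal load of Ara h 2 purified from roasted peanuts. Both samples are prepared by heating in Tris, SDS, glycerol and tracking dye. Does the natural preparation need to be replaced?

**What to check first.** Look for a reductant in the sample buffer. This one has none, and 1C4 misses the roasted-peanut protein unless it is reduced. Tagged recombinants from E. coli or Nicotiana benthamiana appear either way, so the control cannot reveal this fault. The blank lane is no evidence that the protein is missing.

**How to fix it.** Prepare fresh aliquots with DTT. Use a 4× stock of 200 mM Tris, 300 mM DTT, 4% SDS, 40% glycerol and bromophenol blue at one quarter of the final volume. Hold at 95 °C for 10 minutes and run 2 µg per lane. After transfer to nitrocellulose, use 1C4 at 1:1,000 with colorimetric alkaline phosphatase detection. The natural isoforms should appear around 16–18 kDa.

**For future blots.** This behavior isn't established for other monoclonals or for raw or crude peanut material. With those, compare equal amounts of natural sample with and without DTT in separated lanes of one gel. With 1C4 and purified roasted-peanut protein, keep the preparation and repeat the blot reduced.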